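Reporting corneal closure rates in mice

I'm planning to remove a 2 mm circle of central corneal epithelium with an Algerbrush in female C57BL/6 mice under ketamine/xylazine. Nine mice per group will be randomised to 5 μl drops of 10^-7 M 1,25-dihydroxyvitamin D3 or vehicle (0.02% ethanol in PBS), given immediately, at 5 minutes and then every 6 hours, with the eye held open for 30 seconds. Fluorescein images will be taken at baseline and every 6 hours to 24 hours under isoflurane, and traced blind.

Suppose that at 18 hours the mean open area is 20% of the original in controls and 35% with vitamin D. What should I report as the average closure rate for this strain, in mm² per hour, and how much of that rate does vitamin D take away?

I'll start with what a cell at the wound edge goes through. For roughly the first hour, the mouse is under ketamine/xylazine, barely blinking and liable to cool. Later the cell meets a drop every six hours, along with fluorescein and a few minutes of isoflurane. Could that handling be setting the rate? Severe drying could enlarge the defect, but with ordinary warming and care, the anaesthetised time is a small part of 18 hours and both groups share it. The 0.02% ethanol is far too dilute to injure the epithelium. Controls that are 80% closed at 18 hours also look like normally healing corneas, so I see no sign of a large handling penalty.

I also wonder whether the cell is moving throughout the interval. It first spends a few hours reorganising its attachments, then migrates, and the area covered per hour eventually falls as the circle shrinks. With a lag of roughly four hours, the rate during active movement would be nearly 30% above the overall average. That matters for a claim about migration speed, but an average closure rate properly includes the lag. Both groups still have measurable defects at 18 hours, so I am not counting substantial time after closure.

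A 2 mm circle has an area of 3.14 mm². Controls cover 80% of it, or 2.51 mm², and treated eyes cover 65%, or 2.04 mm². I would use each eye's traced baseline in the final calculation.

I would report about 0.14 mm² per hour, averaged over 0–18 hours, for vehicle-treated female C57BL/6 mice with 2 mm wounds under this protocol. Vitamin D lowers that to about 0.11 mm² per hour, taking away 0.026 mm² per hour, or about 19%. The 6 and 12 hour images will help show whether that reflects a later start or slower movement.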